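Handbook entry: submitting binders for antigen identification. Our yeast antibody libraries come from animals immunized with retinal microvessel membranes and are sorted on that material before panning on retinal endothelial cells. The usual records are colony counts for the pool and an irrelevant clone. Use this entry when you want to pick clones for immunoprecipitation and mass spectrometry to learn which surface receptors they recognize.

1. Decellularize retinal endothelial cultures without enzymes. Their matrix supplies antigens that collagen alone lacks.
2. From round one onward, always incubate yeast on this matrix before moving unbound yeast to live cells. Microvessel membranes carry matrix, so matrix binders can dominate.
3. Calculate recovered/applied yeast for each substrate, because matrix binders also outperform irrelevant clones.
4. Pick clones once cell recovery far exceeds both matrix and control recovery.
5. Retest each on both substrates before submission, since this procedure has had little validation and matrix binders waste receptor searches.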